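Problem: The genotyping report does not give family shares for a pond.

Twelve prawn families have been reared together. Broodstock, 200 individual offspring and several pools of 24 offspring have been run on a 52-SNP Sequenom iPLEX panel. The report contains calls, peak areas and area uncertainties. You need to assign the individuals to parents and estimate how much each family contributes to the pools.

The instrument reports an area at each allele's expected mass, often a small positive one even when that allele is absent. Raw ratios consequently spread homozygotes toward heterozygotes.

1. Subtract each peak's uncertainty from its area in every sample, giving x for A and y for B. This is the key repair, because it can sharpen homozygote clusters with little effect on heterozygotes.
2. Discard assays with x + y below about 3, set remaining negatives to zero, and calculate p = atan2(y, x)/(π/2) in radians.
3. Fit a normal distribution to each called genotype at each SNP. Normalise the three densities into probabilities, and run parentage with and without 1% genotype error.
4. Map the AA, AB and BB means to 0, 0.5 and 1, interpolating pools linearly and clamping at the ends. Homozygotes can average near 0.75, which heterozygote correction alone cannot repair.
5. Regress pool frequencies on parental means by nonnegative least squares, weighting by squared Welch t between the bracketing clusters. Rescale to sum to one, and expect rough shares.

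Subtraction is not well validated, so confirm that clusters tighten and rare alleles survive.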